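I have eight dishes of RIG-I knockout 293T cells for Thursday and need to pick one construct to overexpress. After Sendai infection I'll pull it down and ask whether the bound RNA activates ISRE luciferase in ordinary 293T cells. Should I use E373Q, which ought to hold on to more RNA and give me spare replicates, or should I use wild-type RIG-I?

Spare replicates are no use if they all sit at baseline. I'd get roughly three times more RNA from E373Q, but at a dose where wild type's RNA clearly activates the reporter, the mutant's doesn't. It is probably loaded with host RNA instead of viral RNA, although weaker infection or dilution could play a part.

I need activity, so yield is the wrong basis for choosing. I'll overexpress wild type, reserve dishes for a GFP background pulldown, and test 250 ng of RNA per well in 24-well format, reading a day later.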